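It is easy to misread a rodent's short wait per gram after a large meal as weak satiety. That score forces waiting time to be proportional to meal size, although animals have a baseline wait and carry earlier food. The mismatch becomes apparent biology.

Models of microbial nitrogen conversion can similarly yield isotope constants that vary with the labelling of the water, probably because overlooked oxygen exchange has nowhere else to go. What is held rigid distorts what is fitted.

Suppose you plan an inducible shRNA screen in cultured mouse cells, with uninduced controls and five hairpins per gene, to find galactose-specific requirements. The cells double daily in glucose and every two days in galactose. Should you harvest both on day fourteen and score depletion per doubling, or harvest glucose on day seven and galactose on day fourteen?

A shared harvest compares fourteen doublings with seven, and relies on proportionality as the meal score does. Your sugar effect, like the isotope constant, would carry any failure. Hairpins that plateau would seem galactose-specific, while a lag could tilt results the other way. Bacterial CRISPRi libraries can scale nonlinearly, so we suspect shRNA pools may too.

We recommend the staggered harvest, which gives seven doublings each. If you must harvest together, plot glucose against galactose log2 fold changes and look for a straight slope of two. Failing that, don't just divide. Estimate doublings for each hairpin's cells as culture doublings plus log2 fold change, align induced samples with cyclic LOESS, and regenerate counts before testing interactions. This correction hasn't been benchmarked, so confirm your main hits with individual growth measurements.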